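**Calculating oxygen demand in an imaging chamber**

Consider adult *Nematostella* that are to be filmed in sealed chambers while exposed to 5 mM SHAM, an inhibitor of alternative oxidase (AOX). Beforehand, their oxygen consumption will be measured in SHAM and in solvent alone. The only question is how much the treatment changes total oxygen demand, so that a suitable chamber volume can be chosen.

In water volume V, an oxygen concentration falling at rate s implies consumption R = V × (s − b), where b is the decline in a matching animal-free blank.

Write the solvent rate as R₀ = A + B, where A is AOX respiration and B is everything else. With SHAM, R₁ = A + ΔA + B + ΔB. Therefore:

R₁ − R₀ = ΔA + ΔB.

Reading R₀ − R₁ as A requires complete inhibition and ΔB = 0. That reading fails when SHAM stimulates consumption, as it can by two- to threefold in unstressed adults at this dose. The response is not consistent between labs, so anyone estimating AOX respiration must check it locally.

Here, however, the quantity wanted is ΔA + ΔB itself. Oxygen leaves the chamber whichever enzyme uses it, and no share is being assigned. The ordinary comparison is therefore correct, whatever its sign.

Measure both rates at the solvent concentration, pH and duration planned for filming. Report R₁ − R₀ as the net drug effect, and size the chambers for the higher rate.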